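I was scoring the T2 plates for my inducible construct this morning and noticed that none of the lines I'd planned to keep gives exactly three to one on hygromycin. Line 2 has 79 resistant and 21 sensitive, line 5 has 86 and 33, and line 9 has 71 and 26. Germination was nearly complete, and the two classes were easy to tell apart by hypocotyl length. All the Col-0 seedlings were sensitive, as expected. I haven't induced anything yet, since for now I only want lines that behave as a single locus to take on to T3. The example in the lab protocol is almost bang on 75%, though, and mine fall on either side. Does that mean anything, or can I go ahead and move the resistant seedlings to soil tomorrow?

Go ahead and transplant tomorrow, because all three lines fit a single locus. Lines 2, 5 and 9 are 79%, 72% and 73% resistant, giving chi-square values of 0.85, 0.47 and 0.17 against 3:1, well below the 3.84 cutoff. With about 100 seedlings, anything from roughly 67% to 83% is ordinary sampling variation.

Move 12 to 15 resistant seedlings per line, since only a third will be homozygous, and keep them covered for the first few days. Harvest each plant separately, then plate about 50 to 100 T3 seeds from each on hygromycin and keep the families that are entirely resistant. Carry all three lines forward until you have tested induction, which often varies between insertions.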